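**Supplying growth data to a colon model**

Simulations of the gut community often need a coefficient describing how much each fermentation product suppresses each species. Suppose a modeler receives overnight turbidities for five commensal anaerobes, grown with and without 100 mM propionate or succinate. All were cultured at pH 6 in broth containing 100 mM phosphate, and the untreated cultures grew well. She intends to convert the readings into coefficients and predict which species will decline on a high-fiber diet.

Before fitting coefficients, establish whether they depend on the buffer. Concentrated phosphate can be innocuous alone yet turn partial inhibition into arrest, or slight stimulation into heavy inhibition. Healthy untreated cultures cannot exclude this, and the simulation could predict declines that belong only to the laboratory recipe.

For each species, cross both acids and an untreated control with 0, 10, 50 and 100 mM phosphate. Use three independent cultures plus blanks, set every finished medium to pH 6, and measure pH before and after incubation. From blank-corrected turbidities, calculate

R = turbidity with acid / untreated turbidity at the same phosphate concentration.

A trend in R suggests an interaction. Test it by regressing turbidity on acid, phosphate and their interaction.

Take coefficients from the most dilute buffer that confines drift to 0.2–0.3 units, once adjacent concentrations confirm them. Where they disagree, tabulate each with final pH, which may itself explain the difference, and run the simulation with each set. Treat any decline that appears only with strong-buffer coefficients as doubtful.

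Little is known about how widely this interaction occurs, and it varies with pH, so repeat the check at each pH simulated.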